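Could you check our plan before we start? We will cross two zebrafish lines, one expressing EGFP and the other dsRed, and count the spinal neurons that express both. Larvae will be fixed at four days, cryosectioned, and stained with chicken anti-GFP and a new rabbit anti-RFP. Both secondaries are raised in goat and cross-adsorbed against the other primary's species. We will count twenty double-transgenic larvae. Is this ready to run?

Secondaries binding the wrong primary would be the usual worry, but yours are cross-adsorbed against that. What I notice is that you will count coincidences between two probes, in specimens that all contain both targets. If either probe also binds the other's target, one molecule produces two signals, and such specimens give you no sure way to tell.

Here, an anti-RFP that bound EGFP would turn green neurons red, and you would conclude that the lines label a shared population when they may not.

Some rabbit anti-RFP antibodies do recognize EGFP, so that EGFP-only cells look double-positive while dsRed-only cells stay red-only. The evidence comes from one antibody in cultured cortical cells, so in fish this is a suspicion to test. Keep the EGFP-only and dsRed-only siblings from your cross, and process them with all the antibodies and the same imaging settings. If EGFP-only neurons are red, omit the anti-RFP. Should the red vanish, replace that antibody and repeat the controls. Start counting once EGFP-only neurons score red-negative and dsRed-only neurons remain detectable.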